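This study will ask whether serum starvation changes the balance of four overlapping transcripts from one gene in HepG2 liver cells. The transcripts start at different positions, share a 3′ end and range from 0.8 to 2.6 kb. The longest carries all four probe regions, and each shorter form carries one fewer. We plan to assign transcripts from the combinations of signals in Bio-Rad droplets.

**Preparation.** Assignment requires each transcript's regions to stay together and be detected. Random hexamers scatter them among separate cDNAs, while one-step reactions can miss regions in four-target assays. Both inflate the short forms. We will therefore reverse transcribe 500 ng of DNase-treated RNA (integrity number above 9) with SuperScript IV and a single gene-specific primer downstream of every target. The cDNA will be diluted until under 20% of droplets hold any target. This approach distinguishes one transcript family in liver material, although it lacks a head-to-head comparison and its full-length yield is unknown.

**Validation.** Because performance varies among laboratories, we will first process replicates of a nearly intact 2.6 kb synthetic copy, well below that occupancy limit, with a no-reverse-transcriptase control. Its Poisson-corrected intact fraction will be compared with electrophoresis. This reveals lost linkage but not the reason for it.

**Decision rule.** A large deficit will trigger re-examination of the standard, followed by altered priming or workflow and another test. Once the measurements agree, we will compare transcript proportions between fed and starved cultures.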